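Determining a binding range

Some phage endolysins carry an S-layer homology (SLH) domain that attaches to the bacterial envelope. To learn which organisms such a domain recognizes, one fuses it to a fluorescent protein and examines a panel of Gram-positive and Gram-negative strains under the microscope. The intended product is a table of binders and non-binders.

Stain every strain both without EDTA and with 10 mM EDTA, and compare the images at equal exposure. Treating everything to improve wall access can erase positives. The LysBT1 SLH domain, for example, labels Escherichia coli BL21(DE3) and Geobacillus stearothermophilus only in the untreated sample. Other domains need checking individually. The cause remains unresolved: EDTA may detach the ligand, or withdraw cations that support a possibly nonspecific attachment. Whichever applies, enter a strain as a non-binder only when both preparations are dark and the native host labels.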